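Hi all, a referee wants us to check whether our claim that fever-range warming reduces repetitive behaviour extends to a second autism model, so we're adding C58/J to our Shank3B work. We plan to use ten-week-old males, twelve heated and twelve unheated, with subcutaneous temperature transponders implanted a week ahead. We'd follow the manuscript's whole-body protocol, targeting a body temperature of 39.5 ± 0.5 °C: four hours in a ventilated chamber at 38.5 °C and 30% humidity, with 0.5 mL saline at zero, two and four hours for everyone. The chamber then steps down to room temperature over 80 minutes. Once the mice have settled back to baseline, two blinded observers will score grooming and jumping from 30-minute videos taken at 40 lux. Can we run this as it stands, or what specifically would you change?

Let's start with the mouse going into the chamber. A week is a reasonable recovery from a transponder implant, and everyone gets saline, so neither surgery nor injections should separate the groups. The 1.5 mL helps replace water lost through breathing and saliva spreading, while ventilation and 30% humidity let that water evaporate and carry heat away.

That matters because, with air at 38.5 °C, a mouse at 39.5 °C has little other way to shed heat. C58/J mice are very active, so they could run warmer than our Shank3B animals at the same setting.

What would it cost us to guess wrong in each direction? A chamber that is too cool loses a little time while we turn it up. One that is too hot can injure mice before it cools, and a heat-stressed mouse may groom and jump less, imitating the very benefit we hope to find. Our claim concerns body temperature, so changing the air temperature to reach the same target still answers the referee.

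That justifies starting low, but it does not tell us whether these mice will overshoot or by how much. Only measurement supplies the answer, which on the limited evidence so far is that C58/J mice go above 40 °C at our usual setting and need air at roughly 33.5 °C. Whether their activity is responsible remains untested.

So we should not run it as it stands. Let's pilot three extra implanted males at 33.5 °C, reading them every five minutes and raising the chamber in half-degree steps only if they level off below target. We remove and cool any that reach 40.5 °C or look distressed. Because chambers differ, we adopt whichever setting holds 39.5 ± 0.5 °C in ours, then run the main cohort with the saline, step-down and blinded scoring unchanged.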